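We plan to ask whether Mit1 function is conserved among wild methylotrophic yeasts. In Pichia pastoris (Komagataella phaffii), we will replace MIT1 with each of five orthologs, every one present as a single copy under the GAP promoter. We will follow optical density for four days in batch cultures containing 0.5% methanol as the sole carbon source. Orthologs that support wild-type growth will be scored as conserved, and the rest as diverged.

The usual score divides each replacement strain's growth rate by the wild type's, but this charges the ortholog for a change of promoter too. Growth depends on both what the activator can do and how much is made. Writing μ for growth rate:

μ(GAP-ortholog)/μ(wild type) = [μ(GAP-ortholog)/μ(GAP-MIT1)] × [μ(GAP-MIT1)/μ(wild type)].

The score reflects the ortholog alone only if the last factor equals one. With a single copy it is below one, because GAP supplies insufficient Mit1 on methanol. Even Pichia's own gene would be scored as diverged.

It follows that we must bring that factor to one. Two GAP-driven copies do so for MIT1, although a foreign activator might need a different dose. Keeping the native promoter removes the factor altogether.

A GAP design would therefore start at two copies and include a matching MIT1 strain. Our question needs no constitutive expression, so we will place each ortholog, and MIT1 itself, singly behind the native promoter. We will then grow three copy-verified clones of each beside wild type for four days on 0.5% methanol.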